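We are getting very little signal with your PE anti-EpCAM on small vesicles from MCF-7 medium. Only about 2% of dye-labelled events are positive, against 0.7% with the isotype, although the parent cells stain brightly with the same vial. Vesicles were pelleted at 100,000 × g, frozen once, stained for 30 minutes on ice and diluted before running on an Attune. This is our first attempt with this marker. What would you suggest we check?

Most likely, the vesicles carry too few EpCAM molecules for the Attune to detect individually. Your bright cells show that the antibody works, but small vesicles have thousands of times less surface.

The quickest check is to capture vesicles overnight on CD9 or CD81 beads, then stain for EpCAM alongside isotype and beads-only controls. A clear shift points to limited sensitivity, so use beads or a dedicated small-particle cytometer.

Also run dye-only and processed medium blanks, since dye aggregates and serum particles lower the percentage. Genuine vesicle events should disappear in 0.1% Triton X-100. If background dominates, reduce the dye and clean up by size exclusion.

Finally, staining may be incomplete. Spin down antibody aggregates, then titrate for an hour at room temperature, including PE anti-CD9 as a positive control. If the titration is flat, try fewer vesicles or a larger volume at the same antibody concentration, since crowded stains can undercount some markers, though EpCAM may not be one.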